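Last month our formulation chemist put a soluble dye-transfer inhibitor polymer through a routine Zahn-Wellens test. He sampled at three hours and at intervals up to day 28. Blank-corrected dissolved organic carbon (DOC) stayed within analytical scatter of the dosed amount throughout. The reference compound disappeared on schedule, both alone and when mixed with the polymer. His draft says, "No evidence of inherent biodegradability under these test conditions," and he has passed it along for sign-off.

A hasty review would send this back simply because it pairs a polymer with a DOC readout, costing another month for nothing. That pairing causes trouble when carbon disappears. Breakdown products can attach to sludge or glass well after the three-hour sample, and their loss is then credited as biodegradation. A favourable claim therefore needs oxygen uptake measured in the same bottles as DOC.

Here the carbon never left solution. Sorption can only inflate apparent removal, and there is no removal to inflate. Appreciable mineralization would also have lowered the DOC, so the flat curve means what he says it means. The reference shows that the sludge was active, and the mixed vessel shows that the polymer did not suppress it.

He should finish in the ordinary way, calculating removal as 100 × (1 − final blank-corrected DOC/initial blank-corrected DOC) and attaching the time course and controls. His wording is properly confined to the conditions tested, and the report can be signed without adding respirometry.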